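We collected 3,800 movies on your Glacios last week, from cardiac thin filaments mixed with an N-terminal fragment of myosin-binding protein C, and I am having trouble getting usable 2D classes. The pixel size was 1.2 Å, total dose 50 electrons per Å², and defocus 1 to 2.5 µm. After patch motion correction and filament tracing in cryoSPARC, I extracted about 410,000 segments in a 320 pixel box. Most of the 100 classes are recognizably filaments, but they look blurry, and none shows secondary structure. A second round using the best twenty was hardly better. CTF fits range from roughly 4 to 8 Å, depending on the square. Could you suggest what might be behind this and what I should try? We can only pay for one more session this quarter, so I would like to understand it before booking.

My first suspicion is weak signal from thick ice, possibly with a background of unbound fragment. Your collection settings are reasonable, but CTF fits of 4 to 8 Å that vary by square point to the ice, and the poorer movies are unlikely to show secondary structure. You can test this before booking.

In Manually Curate Exposures, plot CTF fit against relative ice thickness, keep movies fitting better than about 5 Å with low motion, and reclassify those alone. If the classes sharpen, image quality is the main limit. If thin areas also fit poorly, send us the motion plots and a few examples so we can check for drift or a microscope problem.

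The next possibility is misalignment, because troponin, tropomyosin and patchily bound fragment make segments differ. Your 384 Å box covers about one crossover, so try 256 pixels to reduce the effect of bending. Remove curved, crossing and bundled picks, then use 50 classes, 40 online iterations and a batch size of 400 per class, with Force max over poses/shifts off. Try helical refinement even if the classes stay soft, starting from actin filtered to 20 to 30 Å, with a 27.5 Å rise and a twist of −166.7°. Resolved actin helices would show that the data are usable. If only the outside remains blurred, use focused 3D classification there, remembering that actin symmetry averages troponin away.

If the best subset still fails, make new grids. Blot a few seconds longer, aim for separate filaments over open holes, and use the lowest fragment concentration that gives good binding in a cosedimentation assay. These fragments can bundle thin filaments, so check by negative stain and, if necessary, add the fragment after the filaments are on the grid. Freeze undecorated filaments as a control.

I would book once those grids are ready, and spend the first hour finding squares that fit to about 4 Å or better. Even 1,500 good movies should serve you better than another mixed set.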